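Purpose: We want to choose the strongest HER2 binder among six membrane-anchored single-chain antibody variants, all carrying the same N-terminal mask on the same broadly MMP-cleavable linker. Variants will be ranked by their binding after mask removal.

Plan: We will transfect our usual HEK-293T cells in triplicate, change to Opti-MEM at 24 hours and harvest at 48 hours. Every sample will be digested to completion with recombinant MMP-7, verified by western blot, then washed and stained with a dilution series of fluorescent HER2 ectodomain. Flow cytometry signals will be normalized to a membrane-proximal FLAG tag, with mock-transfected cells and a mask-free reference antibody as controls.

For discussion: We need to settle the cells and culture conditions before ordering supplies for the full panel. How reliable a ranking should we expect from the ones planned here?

The obvious worry with our cells is that their own proteases could cut a broadly MMP-cleavable linker during the day in Opti-MEM. That would matter if we were measuring how well the mask blocks binding, or comparing signals before and after activation. Here we digest every sample to completion and rank only the unmasked forms. A molecule that loses its mask in culture should reach essentially the same state as one that loses it to MMP-7, so early cleavage should not change the order.

Uneven unmasking could mislead us, but the variants share a linker and we verify digestion by western blot. Released mask is also unlikely to compete appreciably, since it loses the high local concentration provided by its tether and is washed away before staining.

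The variants may well reach the surface in different amounts. Our membrane-proximal FLAG tag stays behind after cleavage, so it lets us correct for that, and the dilution series helps separate tighter binding from a higher maximum signal. A poorly folded variant might carry FLAG without binding, but we would expect that mainly to lower its plateau rather than shift its midpoint.

HEK-293T cells do carry some HER2 of their own, which could in principle occupy the displayed antibodies. Its level is low compared with the display we expect from transient transfection, so it should tie up only a small fraction. The mock-transfected cells will show background sticking of the fluorescent ectodomain, and the mask-free reference will show that the staining works after our handling. A day in Opti-MEM is routine for these cells and applies equally to all six variants.

We can be fairly confident of a reliable ranking wherever the binding curves differ by more than the scatter among triplicates. Very similar variants may tie, but different cells or medium would be unlikely to separate them. We should go ahead with HEK-293T and the planned culture conditions, and order supplies for the full panel.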